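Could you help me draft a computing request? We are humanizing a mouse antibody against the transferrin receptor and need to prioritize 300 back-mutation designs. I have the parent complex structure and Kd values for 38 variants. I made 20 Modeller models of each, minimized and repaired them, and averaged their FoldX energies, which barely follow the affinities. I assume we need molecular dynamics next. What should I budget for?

Most people would move straight to simulations that pull the complex apart, but these may rank no better than a fast score on suitable structures. So far you have only tested FoldX on Modeller models. All twenty can share an error that survives minimization, repair and averaging.

Budget first for a second builder. Set aside ten variants for confirmation. Build 20 Rosetta models of every measured variant and the parent, keeping your template and minimization. Score both collections with FoldX, MM-GBSA and a statistical potential, preserving each one's preparation. Correlate the variant averages with RT ln Kd, adding models if agreement is still climbing. Bootstrap over variants to compare the six combinations, then check the best on your reserved ten.

This could turn a weak correlation into a useful one. It has not been shown across many antibodies, so let your own comparison decide.

If a combination holds up, time it and request enough for 6,000 models, then express a broad selection of designs. Reconsider dynamics if none does.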